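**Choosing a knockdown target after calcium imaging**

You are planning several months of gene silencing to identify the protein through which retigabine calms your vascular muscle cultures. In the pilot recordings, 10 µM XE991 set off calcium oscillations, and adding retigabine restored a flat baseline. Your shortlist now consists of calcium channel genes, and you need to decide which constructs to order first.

**Likely problem:** The shortlist may omit the right gene. Dropping Kv7 assumes that XE991 eliminated its current, yet channels containing Kv7.5 retain roughly half at this dose. Losing the other half can provoke oscillations, and retigabine can then lift the current above its pretreatment size. With Kv7.4, little comes back.

**What to do before ordering:**

1. Rank the KCNQ transcripts by quantitative PCR in the cultures you will silence, since expression varies with vessel and culture. Confirm protein by staining, but do not rank subunits by the brightness of different antibodies.

2. Calculate the fraction escaping block, u = 1/(1 + concentration/IC50). The IC50 is around 60 µM for Kv7.5 and 1–5 µM for Kv7.1–7.4. Use a measured fraction if you have one, because the calculation tends to run high for Kv7.5.

3. Scale u by the fold increase retigabine produces at the voltage of interest. As a rough rule, a result approaching or passing one keeps Kv7 on the shortlist. Disregard Kv7.1, which does not respond to this opener.

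4. Give most weight to voltage clamp. Obtain Iv in vehicle, Ix in XE991 and Ir with both drugs, then compute (Ir − Ix)/(Iv − Ix). Complete recovery scores one. Compare against Kv7.4, and pair any poorly expressing Kv7.5 control with Kv7.3.

5. Repeat the pilot while recording membrane potential. Look for repolarization when oscillations stop, and for a shrinking response as block becomes fuller.

**Decision:** If Kv7.5 dominates and current recovers, order KCNQ5 constructs first. If retigabine still calms cells under verified near-complete block, proceed with the calcium channel genes.

**Limits:** Evidence across labs is mixed, so make these checks in your own cells before committing. Rescue in transfected heteromers at a depolarized voltage may not carry over to native channels, and a second target could still contribute.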